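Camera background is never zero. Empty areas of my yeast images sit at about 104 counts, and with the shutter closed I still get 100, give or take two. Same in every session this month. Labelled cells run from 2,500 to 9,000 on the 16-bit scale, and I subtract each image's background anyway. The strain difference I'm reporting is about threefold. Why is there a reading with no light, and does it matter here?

That reading is the camera's built-in offset, and it doesn't matter here because you already subtract it. The manufacturer adds a fixed baseline, commonly 100 counts, so that electronic noise can fluctuate in both directions without being clipped at zero. The spread of about two counts is essentially read noise, and the extra four counts in empty areas are a little stray light or fluorescence from the medium and optics. The same values all month indicate a stable camera.

Your dimmest cells are about 2,400 counts above background, so that noise is negligible, and your brightest are far below the 16-bit ceiling of 65,535. Even with no subtraction, the effect would be small. For example, cells reading 7,500 and 2,500 give a ratio of 3.00 before correction and 3.09 afterwards, so the offset slightly understates a difference and cannot have created yours.

Carry on as you are. Each image's background already includes the offset, so don't subtract a dark frame on top of that correction. For the methods section, it's enough to say that intensities were corrected by subtracting the background measured in cell-free areas of each image.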